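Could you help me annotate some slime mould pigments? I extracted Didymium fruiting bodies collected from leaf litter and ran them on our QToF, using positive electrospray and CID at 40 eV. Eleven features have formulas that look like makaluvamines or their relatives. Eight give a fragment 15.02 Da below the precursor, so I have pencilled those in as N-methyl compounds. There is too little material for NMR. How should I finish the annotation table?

Reassign all eleven from their precursor formulas, core fragments and reference spectra, and erase the labels based on the 15.02 Da loss. Pyrroloiminoquinones without any methyl group, including makaluvamine I, can shed •CH₃ and CH₄ at this energy, apparently because the core rearranges. Better mass accuracy cannot help, since the lost formula is the same either way.

1. Measure your mass bias on known compounds and allow for it when assigning formulas.

2. Sort the pigments by class. HCN and CH₃NO losses suggest unbranched makaluvamines, while CO losses from similarly small ions suggest damirones. Fragments around m/z 249–251 point to discorhabdins, and one near 211.04 points to tsitsikammamines.

3. Compare each pigment with the unmethylated parent of its class. This is the deciding step: both the precursor and the fragments retaining the core should be heavier by CH₂, or 14.0157 Da. The protonated makaluvamine core moves from 188.0818 to 202.0975, and a tsitsikammamine fragment moves from about 145.03 to 159.05.

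4. Consider other substituents. Subtract 77.9105 Da per retained bromine, and ask whether the extra carbon could be O-methyl, S-methyl or part of a side chain. Makaluvamine D has no methyl, yet gives m/z 201 by keeping one side-chain carbon.

5. Enter "putative N-methyl" where formula and shifted fragments agree, or where an N-methyl reference spectrum matches. Enter "putatively unmethylated" where such evidence supports a methyl-free compound, even if it is among your eight. Leave the rest unassigned.

6. Run makaluvamines I and A as methyl-free and N-methyl controls, and confirm that these criteria separate them. Disregard methyl-loss intensity unless several standards of each kind separate cleanly within the class.

Those controls matter because the approach is unvalidated and rests on mostly putative annotations from one instrument at one energy. It offers no N-methyl marker for discorhabdins, and putative 16,17-dehydro tsitsikammamines lack the markers above. Without NMR, locating a methyl will require a standard with matching retention time and spectrum.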